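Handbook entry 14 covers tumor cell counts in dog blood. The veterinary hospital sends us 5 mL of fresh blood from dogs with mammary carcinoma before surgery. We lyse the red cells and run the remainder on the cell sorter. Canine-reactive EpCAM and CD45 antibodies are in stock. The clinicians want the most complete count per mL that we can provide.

1. Give CD45 its own channel and never exclude on it. Some human carcinoma cells in blood carry CD45, possibly from leukocyte vesicles. The fraction in dogs is uncertain, so measure it.
2. Pool canine-validated leukocyte markers in one lineage channel. The human cocktail is CD3, CD14, CD16, CD19, CD20 and CD56, but reactivity and expression differ between species. Omit anything the tumor expresses.
3. Keep live, nucleated singlets with generous scatter, because tumor cells can be small.
4. Select EpCAM-positive events using fluorescence-minus-one controls and 5 mL of stained healthy dog blood, which also gives each subset's background.
5. Divide lineage-negative candidates by CD45 and keep both subsets. Image double-positive events, since doublets mimic them.
6. Collect lineage-positive candidates separately, because tumor cells can also carry CD3, CD14 or CD16. Image and ideally copy-number profile them before counting or discarding them.
7. Add both lineage-negative subsets to the verified lineage-positive cells and divide by blood volume. List the subsets too, since only CD45-negative cells match conventional counts. Clusters and EpCAM-negative cells remain uncounted.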